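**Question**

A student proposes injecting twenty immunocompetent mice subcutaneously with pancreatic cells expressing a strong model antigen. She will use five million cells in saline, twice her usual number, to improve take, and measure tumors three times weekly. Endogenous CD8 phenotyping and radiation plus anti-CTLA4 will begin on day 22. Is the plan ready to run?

**Model answer**

The design needs a target to survive the very response under study. Enlarging a target does not switch off recognition, so it may still disappear before observations start. Here, early CD8 cells can stall or reject the larger grafts, leaving her groups underpowered.

She should first amend day 0 to include one 200 µg intraperitoneal dose of depleting anti-CD8, which can permit take in every animal. Her readout survives: an abundant CD8 infiltrate with exhaustion markers develops by roughly three weeks, probably driven by persisting tumor antigen. She should verify depletion and recovery in blood.

However, even a short blockade at implantation can prevent cures by her combination, and starting it three weeks after anti-CD8 remains untested. She must treat an undepleted group too, comparing responses and CD103 staining of tumor-specific CD8 cells.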